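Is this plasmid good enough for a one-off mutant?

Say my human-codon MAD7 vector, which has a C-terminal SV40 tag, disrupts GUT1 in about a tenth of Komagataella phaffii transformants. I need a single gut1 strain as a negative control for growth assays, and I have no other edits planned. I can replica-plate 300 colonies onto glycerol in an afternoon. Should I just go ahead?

Yes. SV40 does hold back human-codon MAD7 at GUT1, and switching to the Set7 nuclear localization signal pays off when mutants are too rare to find or each clone is costly to screen. You need just one, though, and can see the phenotype on a plate. A tenth of 300 is about 30 candidates, so recloning would only delay you.

Use the vector you have. Pick several clones that grow poorly on glycerol, sequence them because MAD7 can leave in-frame changes, and freeze one with a frameshift.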